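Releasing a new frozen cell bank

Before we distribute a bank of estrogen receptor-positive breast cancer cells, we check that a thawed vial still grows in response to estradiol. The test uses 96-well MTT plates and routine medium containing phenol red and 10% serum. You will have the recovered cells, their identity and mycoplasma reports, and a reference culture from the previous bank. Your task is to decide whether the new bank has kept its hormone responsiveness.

Replace all the medium when treatment begins and every day afterward. Cells left in their own conditioned medium can lose their visible response to estradiol, causing a good bank to fail. Supplementing that medium with extra hormone or volume does not solve the problem.

1. Plate both banks at 1,000 cells in 100 µL, and allow a night for attachment. Fewer cells condition the medium more slowly.
2. On each treatment day, mix 5 µL of 1 µM estradiol into 5 mL of fresh, warm medium to give 1 nM. Prepare a solvent-matched control so that only the hormone differs.
3. Aspirate essentially everything from a few wells, then promptly deliver 100 µL down each wall. Small batches prevent drying, and gentle delivery protects the cells.
4. Repeat at 24-hour intervals for the three-day assay. Include vehicle wells, because the exchange itself affects growth.
5. Examine the monolayers daily. Controls often grow more slowly on this schedule, and inspection distinguishes that from cells lost to the aspirator.
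6. Report (treated − blank)/(vehicle − blank) for each bank, using its own controls. Back this up with cell counts, since MTT measures metabolism. Stay at 10% serum, because an extra MTT gain in low serum may not represent more cells.
7. For any line new to this test, first run replaced and unchanged wells at two densities, with an intermediate and a final reading. Select conditions giving a sustained response before confluence. The procedure derives from one laboratory's mostly 12-well work, and the benefit differs among subclones.
8. If you need to investigate suppression, add one-fifth volume of filtered three-day conditioned medium at every change. Comparing against fresh medium shows whether secreted material reduces the response.

Do not attribute a flat result to background estrogen by default, as this medium contains only about 7 pM estradiol. Tests of estrogen deprivation still require stripped serum, and antiestrogen checks may need a different schedule because these conditions weaken fulvestrant inhibition.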